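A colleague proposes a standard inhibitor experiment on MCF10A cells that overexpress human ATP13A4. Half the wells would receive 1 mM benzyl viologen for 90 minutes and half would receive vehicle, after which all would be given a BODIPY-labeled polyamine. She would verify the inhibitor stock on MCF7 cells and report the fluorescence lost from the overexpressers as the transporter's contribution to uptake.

As written, this plan would credit ATP13A4 with next to nothing. The active transporter drives uptake up by a factor of ten or more in these cells, but that benzyl viologen treatment removes no detectable part of it. Her stock check would make the wrong answer more convincing, because native MCF7 uptake does respond.

The chief revision is to replace the inhibitor with methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that lowers uptake in these overexpressers. She should apply it at 10 µM for 30 minutes and then label for 2 hours with 1 µM probe. It also inhibits polyamine synthesis, and overexpressers tolerate a day of it poorly, so she should read promptly and include a viability measure.

The calculation needs changing too, since even MGBG cannot be presumed to stop all transport. She should run parental cells and inactive D486N overexpressers beside the wild type, each with and without drug. I recommend proceeding with MGBG as the blocker and the excess of wild type over mutant as the reported contribution.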